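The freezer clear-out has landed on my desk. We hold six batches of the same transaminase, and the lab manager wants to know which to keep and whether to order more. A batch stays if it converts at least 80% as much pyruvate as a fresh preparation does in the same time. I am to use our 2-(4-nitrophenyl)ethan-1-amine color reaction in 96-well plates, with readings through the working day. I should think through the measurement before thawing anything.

An 80% cutoff needs real concentrations. This donor makes a red precipitate, and by the usual account the conventional assay turns opaque and is only semi-quantitative. Inverted shaking collects the precipitate as a see-through deposit on the sealing film, with absorbance at 440 nm approximately linear between 0.1 and 1.0 mM pyruvate consumed. It hasn't been shown to beat an upright plate, but it works, so I'll use it.

The rule to tape to the shaker is that the film stays on. If somebody helpfully remixes the wells and reseals at lunchtime, the morning's signal leaves with the old film, and my ratios no longer mean what I think they do.

1. I'll load a clear plate with triplicate 200 µL reactions for every batch and the fresh reference. Each gets 1.0 mM pyruvate, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5, with 0.15 mg/mL enzyme as a first try.
2. I'll add blanks without enzyme, plus 0.1–1.0 mM pyruvate standards that fresh enzyme will exhaust over 24 h on the same plate.
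3. I'll cover it with clear Bio-Rad MSB-1001 and run it face down at 600 rpm and 37 °C.
4. Every hour I'll flip it upright, take the mean of nine positions per well at 440 nm through the seal, and flip it back.
5. The next day I'll fit the blank-corrected standard endpoints and convert the hourly readings that fall within them.

I must compare batches before the reference runs out of pyruvate, or weak ones will catch up. I'll use the time when it has consumed about 0.5 mM, repeating with less enzyme if that comes too quickly. Batches reaching 80% of the reference then go back in the freezer, and I'll order replacements for the rest.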